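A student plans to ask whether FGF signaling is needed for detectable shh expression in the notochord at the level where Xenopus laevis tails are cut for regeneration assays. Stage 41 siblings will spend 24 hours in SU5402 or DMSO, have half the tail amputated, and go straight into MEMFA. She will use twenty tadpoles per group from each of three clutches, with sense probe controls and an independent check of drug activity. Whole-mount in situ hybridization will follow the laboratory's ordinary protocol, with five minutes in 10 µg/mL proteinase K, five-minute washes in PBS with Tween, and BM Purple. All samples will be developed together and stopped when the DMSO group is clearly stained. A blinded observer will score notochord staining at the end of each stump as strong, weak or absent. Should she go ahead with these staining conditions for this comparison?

By stage 41 the notochord is enclosed in a tough collagenous sheath, and a whole-mount signal requires both a long RNA probe and an antibody conjugate to get inside. Five minutes of proteinase K may not open that sheath along an intact tail. A blank notochord could then reflect poor access even where shh is abundant, which would ordinarily be a reason to question the standard protocol.

Here, though, the order of operations matters. The tail is cut through the notochord and fixed immediately, leaving no time for wound epidermis to cover the opening. Probe, antibody and substrate can all enter through the cut face, and that is precisely where staining will be scored. Both groups are cut after treatment, so any effect of SU5402 on healing or regeneration has no opportunity to change access. Staining may fade farther forward, but her question does not depend on that region. Harsher digestion would risk damaging the exposed cells she needs.

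Reagents must also get out again. Probe or antibody retained among the vacuolated cells, or stuck to the damaged edge, could produce purple precipitate without any transcript, and short washes might favor this. The same opening provides a short exit route, however, and the sense controls should reveal such trapping. Genuine shh signal in the floor plate lies just above the notochord, but the notochord is large and distinctive enough for the observer to tell them apart.

The remaining concern is whether a difference could arise from handling or judgment. Developing the samples together and stopping on the DMSO group gives both the same detection threshold, while blinding and three clutches guard against scoring bias and a peculiar batch. The independent drug check makes unchanged staining interpretable. An absent score will mean undetectable under conditions that clearly stain siblings, which matches the question she has asked.

She should go ahead with these staining conditions. I am fairly confident they will serve, because she is scoring the part of the notochord that the amputation has just exposed.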